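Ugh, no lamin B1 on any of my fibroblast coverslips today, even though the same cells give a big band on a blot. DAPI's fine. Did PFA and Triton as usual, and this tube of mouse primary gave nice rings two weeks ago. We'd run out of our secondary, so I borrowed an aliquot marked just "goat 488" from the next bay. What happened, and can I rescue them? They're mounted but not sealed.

The borrowed secondary is almost certainly the problem, and yes, you can probably rescue them. "Goat 488" could be goat anti-rabbit, or even anti-goat, and neither would detect your mouse primary, which should still be bound.

- Soak the slides in PBS until the coverslips float free, without prying. Hardening mountant may take an hour or more, and warming to 37°C helps.
- Wash three times for 5 minutes in PBS, keeping track of the cell side, then block for 30 minutes.
- Add a clearly labelled anti-mouse secondary at about 1:500 for an hour in the dark. Using 488 again is fine, since that channel is blank. Choose one raised in donkey if you can, in case the mystery aliquot was anti-goat.
- Wash three times, repeat the DAPI and remount.

Try one coverslip first and keep the others dark at 4°C, moving them into PBS now if your mountant sets. Meanwhile, ask the next bay what the parent tube says. If it really was anti-mouse, it may have gone off or be specific for the wrong isotype, and the same rescue applies.

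If a trusted secondary still gives no rings, repeat the primary overnight at 4°C on that coverslip and follow with secondary, in case the primary was missed or misdiluted.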